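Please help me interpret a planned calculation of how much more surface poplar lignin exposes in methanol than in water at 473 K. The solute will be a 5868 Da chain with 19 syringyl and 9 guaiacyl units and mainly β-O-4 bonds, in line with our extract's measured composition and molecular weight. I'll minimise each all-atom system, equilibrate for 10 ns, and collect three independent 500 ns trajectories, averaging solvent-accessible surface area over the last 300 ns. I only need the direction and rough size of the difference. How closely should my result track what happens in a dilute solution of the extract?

Your chain matches the extract in composition, linkages and size, so the main question is which remaining differences affect the two solvents unequally.

Force-field error will not fully cancel, because lignin–water and lignin–methanol interactions have separate errors. However, reversing the result would require water to be the better solvent for a largely aromatic polymer, which is unlikely even at 473 K. Use the same probe radius and enough pressure, roughly 50 bar or more, to keep both solvents liquid.

A single chain also cannot aggregate, whereas real lignin associates more in water. This fades with dilution, and any remaining association would enlarge methanol's advantage.

Finally, your bonds cannot break, while real β-O-4 linkages undergo solvent-dependent cleavage and condensation at 473 K over roughly minutes to hours. That matters for a prolonged cook, but chains adjust their shape far faster, so the intact polymer's surface area remains meaningful.

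I would expect your result to track the direction and rough size for dilute, dissolved, still-intact extract. Methanol should give the more open chain, with more exposed surface by a few tens of percent as a rough estimate. Your plan is adequate for that purpose.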